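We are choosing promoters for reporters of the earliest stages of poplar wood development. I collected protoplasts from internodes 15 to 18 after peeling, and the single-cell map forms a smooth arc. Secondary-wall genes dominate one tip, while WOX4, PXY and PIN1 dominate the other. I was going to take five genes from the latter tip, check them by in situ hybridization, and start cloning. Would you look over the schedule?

Your schedule needs a cell identification step ahead of cloning. Peeled stems keep few cambial initials, and the tip you favor may consist of differentiating rays. All five probes could light up near the cambium simply because rays traverse young wood. The arc is no safeguard either, as similar ray and fusiform intermediates can merge two lineages into one shape.

Begin by cryosectioning equivalent internodes and laser-collecting fibers, pitted vessels and rays in triplicate for RNA sequencing. Book about six times as long for rays, and take them from the centers of tangential sections to keep fibers out.

Compare each cluster with those complete profiles. Its best correlation and its greatest overlap in upregulated genes should indicate the same cell type. If your favored tip matches rays, treat it as a destination.

Finally, follow each endpoint's genes back to clusters where meristem gene sets peak, and choose promoters from those provisional origins.

This pattern has not appeared consistently in other labs. Check your own data for photosynthesis transcripts at that tip and for scarce ANT and PEAR1 overall.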